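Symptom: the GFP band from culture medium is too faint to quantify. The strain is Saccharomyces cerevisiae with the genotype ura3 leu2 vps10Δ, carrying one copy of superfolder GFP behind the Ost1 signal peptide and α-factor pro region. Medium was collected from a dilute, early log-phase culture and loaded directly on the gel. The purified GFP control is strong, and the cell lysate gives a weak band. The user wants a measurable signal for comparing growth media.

Most people would grow the culture longer and concentrate the medium, and that is the right remedy here.

A faint band can implicate this leader when Vps10 is functional, because that receptor diverts more GFP to the vacuole with the hybrid than with Ost1 alone. One would then drop the pro region, whose chief benefit, rescuing posttranslational entry into the endoplasmic reticulum, is redundant behind cotranslational Ost1. This strain is vps10Δ, so that route is absent. Keep the construct, as you could in Pichia pastoris, where little GFP reaches the vacuole.

1. Harvest at a higher density while the cells are still healthy.
2. Clear the medium by centrifugation and precipitate its protein with trichloroacetic acid.
3. Load medium and lysate by cell equivalents beside a GFP dilution series.
4. Confirm that the band has the mature size and lies in the linear range.

Leader performance is not consistent across labs, so check on this blot that GFP is mostly extracellular. For different cargo, assess yield and processing with Ost1 alone, the hybrid and the full α-factor leader.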